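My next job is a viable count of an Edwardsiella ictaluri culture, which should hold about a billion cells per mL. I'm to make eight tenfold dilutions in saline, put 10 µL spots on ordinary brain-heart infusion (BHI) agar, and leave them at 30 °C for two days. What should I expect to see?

Arithmetic says about a hundred colonies at the fifth dilution and ten at the sixth. But each step also moves the cells further apart, and the arithmetic assumes that spacing is irrelevant. When cells share the work of destroying a poison, growth can collapse below some density.

This organism can grow patchily on plain BHI agar, and the poison is probably peroxide. So I may see patches in the early spots and then suddenly nothing. I'd have no count, or a low one, and might blame my pipetting. I can't predict where the break would come, or be sure of one, as the observation rests on a single strain.

To get individual colonies, I need bovine liver catalase in the agar at 100 U/mL. Dividing 100,000 by the lot's U/mg gives the milligrams per litre, which I'll dissolve fresh, filter-sterilize and add at 45–50 °C. I'll spot the same series on both agars, and the supplemented one should show orderly tenfold steps. Unless plain agar matches it, catalase plates will be my medium for all counts and my benchmark for any selective agar.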